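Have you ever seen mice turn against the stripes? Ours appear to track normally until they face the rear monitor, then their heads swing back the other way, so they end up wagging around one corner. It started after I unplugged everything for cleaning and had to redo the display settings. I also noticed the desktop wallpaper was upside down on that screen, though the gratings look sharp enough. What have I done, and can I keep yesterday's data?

You've almost certainly set the rear monitor to a 180 degree rotation. Vertical stripes look the same upside down but drift the opposite way, so your mice are tracking correctly and getting caught at the corner where the two motions converge. Mice can turn against stripes, but a reversal at one screen points to the display.

- In the display settings, change that screen's orientation until the wallpaper is upright, usually from "Landscape (flipped)" to "Landscape".
- Use Identify to confirm the monitor order, and check that resolution, refresh rate and brightness match your old settings.
- Run a slow grating with the arena empty and follow one stripe all the way around, in both directions. If it still reverses, look for a mirror or flip option in the stimulus software or graphics driver.

If yesterday's session came before the cleaning, keep it. If it came after, exclude those thresholds and retest, because mice see so widely that the rear screen could interfere even when they faced away. For an irreplaceable time point, you can rescore video from periods when they faced the front, but report that separately as compromised. The same goes for any other sessions since the change.

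Before restarting, confirm that one familiar control reaches its usual threshold, then label the cables and photograph the settings for the next cleaning.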